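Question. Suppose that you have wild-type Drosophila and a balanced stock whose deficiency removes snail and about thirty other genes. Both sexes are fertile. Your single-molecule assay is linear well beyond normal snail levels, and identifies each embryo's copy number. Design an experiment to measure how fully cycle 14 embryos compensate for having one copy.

Model answer. Saturation could make unequal levels look equal, but the assay's linear range excludes it. The remaining difficulty is a lesion wider than the function being tested, whose collateral effects will be attributed to that function. Thus Legionella lacking an export adaptor also lose a core secretion protein in stationary phase, exaggerating the adaptor's importance.

Here the collateral effect arises in a carrier mother, probably during egg production. She can raise her embryos' snail expression even though it is zygotic, so incomplete compensation could pass for complete.

I would therefore set up three cages together: wild-type females with deficiency males, the reciprocal, and wild type alone. The first and third share a maternal genotype and give my estimate, 2R − 1, where R is the one-copy mean over the two-copy mean. I would report the reciprocal beside it, bootstrapping embryos to measure the parental difference.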